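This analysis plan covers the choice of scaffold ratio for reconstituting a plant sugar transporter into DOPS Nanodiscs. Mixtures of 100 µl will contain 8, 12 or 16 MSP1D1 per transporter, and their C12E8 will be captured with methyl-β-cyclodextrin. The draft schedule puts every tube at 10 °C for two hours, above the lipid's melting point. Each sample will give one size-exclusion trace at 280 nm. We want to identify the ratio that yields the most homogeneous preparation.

Before ranking ratios, we will amend the incubation. Cyclodextrin-driven assembly of DOPS discs is poor in the cold even though the lipid has melted, so low, broad peaks could be wrongly blamed on composition.

Every tube will equilibrate at 30 °C for 5 minutes, receive equimolar cyclodextrin with immediate mixing, and be cooled after 10 more minutes. Longer, cooler incubation will not be accepted as a substitute. We will then compare peak heights and widths. Because the temperature effect is established only for empty discs, one duplicate at 10 °C will check it for this transporter.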